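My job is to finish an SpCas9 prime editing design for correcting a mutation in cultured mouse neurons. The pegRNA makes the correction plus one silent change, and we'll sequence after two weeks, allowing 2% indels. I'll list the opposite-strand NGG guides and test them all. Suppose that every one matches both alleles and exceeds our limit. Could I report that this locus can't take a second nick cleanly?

"Test them all" really means all that passed an earlier gate. If the gate demands something that only typical positives possess, the survivors give a skewed picture of what's possible. I'm reminded of inhibitory synapses scored by the scaffold protein gephyrin. Real ones lacking it go uncounted, and those remaining make terminals seem larger than they are.

My gate is the PAM, and my survivors would all nick unedited DNA, inviting simultaneous nicks on both strands. I'd be blaming the locus for indels that might belong to my shortlist. I wouldn't have tried one edit-specific PE3b guide.

So I couldn't report that. Ordinary SpCas9 can make a useful second nick at a weak NAG PAM, although there's too little evidence to trust any given guide. I'll search the corrected sequence for NGG and NAG from the outset, keeping targets where either change alters the protospacer or creates the PAM, however close the two nicks. Those go first, in replicate, beside untreated and pegRNA-only cultures. A dead guide would look beautifully clean, so I'll require improved correction as well as indels under 2%. Only if nothing manages both will I recommend omitting the nick.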